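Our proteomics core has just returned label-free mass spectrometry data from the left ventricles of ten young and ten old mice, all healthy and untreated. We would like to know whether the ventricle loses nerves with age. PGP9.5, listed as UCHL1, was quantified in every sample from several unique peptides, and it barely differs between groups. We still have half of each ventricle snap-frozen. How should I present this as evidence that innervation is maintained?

The natural first move is to plot UCHL1 intensity as a nerve index, but a flat result cannot show that nerves are maintained. Unique peptides identify the protein without identifying the cells that made it. Cardiomyocytes supply roughly three quarters of it in healthy mouse ventricle, so losing half the nerves might lower your signal by only about a tenth. That share is thinly documented, and old mice would need their own check with denervated or cell-specific knockout tissue.

Label your result total myocardial UCHL1, and answer the question with the frozen halves.

1. Cryosection and post-fix one piece to check fiber preservation.
2. Stain matched regions, depths and orientations for PGP9.5, cardiac troponin T and tyrosine hydroxylase.
3. Set thresholds against myocyte staining at both ages, keeping only fiber-shaped profiles outside myocytes.
4. Divide fiber area by myocardial area, average per mouse, and express this relative to the young mean.
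5. Check that tyrosine hydroxylase supports the result, and measure myocyte size, because larger cells spread the same nerves more thinly.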